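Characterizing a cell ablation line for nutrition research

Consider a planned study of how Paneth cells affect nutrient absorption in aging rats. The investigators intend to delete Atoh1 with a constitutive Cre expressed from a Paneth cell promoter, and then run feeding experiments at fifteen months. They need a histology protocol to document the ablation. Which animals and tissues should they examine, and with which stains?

The customary lysozyme stain in young animals misses later losses of other cells that need Atoh1. In mice, deleting Atoh1 with Defa4-Cre removes Paneth cells and, with age, all small intestinal secretory cells, while sparing colonic specification. For a rat line, this is a risk to check. Examine small intestine and colon at fifteen months, alongside Cre-negative littermates, using lysozyme, Alcian blue/PAS, and enteroendocrine and tuft cell markers. Attribute absorption changes to Paneth cells if the other lineages are intact. Otherwise, name the cells and regions actually affected in the conclusion.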